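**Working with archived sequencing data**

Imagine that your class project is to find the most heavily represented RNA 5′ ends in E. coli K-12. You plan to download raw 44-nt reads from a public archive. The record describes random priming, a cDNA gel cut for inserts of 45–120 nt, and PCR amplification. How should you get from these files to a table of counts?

Expect roughly half the reads to contain 3′ adapter despite the gel cut. That estimate has a narrow basis, so search your raw reads for adapter first. Full-length alignment discards these reads, undercounting loci with mostly short inserts.

If adapter is common, set aside exact genome matches, shorten the other reads by one 3′ base, and repeat down to 14–16 nt. Keep lengths where real reads map clearly more often than shuffled ones. Since loci can differ in insert length, tabulate each 5′ position separately by strand and matched length.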